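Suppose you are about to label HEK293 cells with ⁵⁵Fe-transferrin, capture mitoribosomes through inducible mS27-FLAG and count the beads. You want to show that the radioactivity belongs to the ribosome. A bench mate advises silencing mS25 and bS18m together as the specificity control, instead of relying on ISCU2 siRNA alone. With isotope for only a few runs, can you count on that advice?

Yes, for tying the iron to the particle. Expect losing these cluster-ligating subunits to take a signal of roughly three times background down to background, with cellular iron little changed. ISCU2 depletion makes cells accumulate iron and may raise counts despite real clusters.

1. Transfect both subunit siRNAs on days 0 and 3, with a mock for comparison. Include mitochondria-targeted FLAG-EGFP cells to define background.
2. Run confirmed ISCU2 knockdown alongside. Its effect varies between labs, so you need your own lysate and bead counts to judge it.
3. Add ⁵⁵Fe-transferrin after the second transfection, induce with 2 μg/ml doxycycline on day 4, and harvest on day 6.
4. Pull down from lysed mitochondria-enriched fractions. Divide lysate and bead counts by input protein so that samples are comparable.
5. Blot for bait and partners. Subunit loss can impair assembly, so a drop does not place the iron at the cysteines.
6. If subunit depletion brings bead counts toward background while lysate ⁵⁵Fe holds steady, report the iron as ribosome-associated, even if ISCU2 depletion gave no drop.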